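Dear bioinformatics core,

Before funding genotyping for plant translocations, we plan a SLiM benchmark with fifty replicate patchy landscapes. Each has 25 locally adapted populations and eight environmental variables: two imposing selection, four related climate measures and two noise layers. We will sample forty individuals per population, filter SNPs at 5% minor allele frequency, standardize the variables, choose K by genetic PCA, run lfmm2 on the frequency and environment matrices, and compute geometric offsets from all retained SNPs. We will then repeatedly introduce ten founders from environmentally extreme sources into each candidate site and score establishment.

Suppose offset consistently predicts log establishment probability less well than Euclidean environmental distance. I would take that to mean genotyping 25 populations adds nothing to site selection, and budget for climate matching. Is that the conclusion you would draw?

It helps to write the two predictors side by side. Euclidean distance weights all eight standardized variables equally, while geometric offset weights environmental differences by their estimated effects on allele frequencies. Since only two variables impose selection, well-estimated weights ought to help, and losing should make us examine the estimates.

Could the establishment test be responsible? Ten founders introduce considerable chance, and extreme sources may push establishment towards zero, but both predictors face the same outcomes. The frequency filter should retain most alleles driving broad local adaptation. Offset is a squared distance, but that suits log fitness under Gaussian selection. None of these is an obvious reason for consistent defeat.

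Now consider what lfmm2 receives. It works comfortably with many sampled environments and few predictors. Our frequency matrix has only 25 rows, from which we estimate eight effects per SNP alongside K latent factors, and six of those variables are related. Forty individuals sharpen each frequency but add no environments. With the very small default ridge penalty, correlated predictors can acquire large, opposing coefficients from drift alone.

Using all SNPs does not average this away, because offset squares the effects. Errors from thousands of neutral loci accumulate, giving undue weight to environmental contrasts that barely vary and may have nothing to do with fitness. Euclidean distance estimates nothing, and the four related climate measures partly repeat the true selective signal. It could therefore win across all fifty landscapes even when the genotypes contain useful information.

I would not yet conclude that genotyping adds nothing, because we risk mistaking an unstable fit for uninformative data. We should refit the same simulations using a few leading environmental principal components, giving Euclidean distance the same inputs, and separately use only the two causal variables as a diagnostic. If the component-based offset still offers no gain, climate matching is a reasonable budget choice. I am confident the original inference overreaches, and moderately sure overfitting would explain the result.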